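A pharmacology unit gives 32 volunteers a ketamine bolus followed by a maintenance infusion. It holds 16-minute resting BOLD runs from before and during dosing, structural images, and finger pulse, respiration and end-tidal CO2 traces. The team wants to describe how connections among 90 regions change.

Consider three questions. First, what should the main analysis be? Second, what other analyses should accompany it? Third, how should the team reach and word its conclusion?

Answer 1. Combine spatial independent component analysis (ICA) with physiological regression. Recordings alone leave spatially structured artefacts, which look like added connectivity when a drug produces more of them, while ICA alone misses global noise.

Decompose every run and identify noise with a classifier such as FIX, checking its decisions on and off the drug. Around 50 noise components is plausible at this run length, but maps, time courses and spectra should decide. In a single regression, remove their time courses, 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2. Apply the same 0.01 Hz high-pass filter to data and regressors beforehand.

Answer 2. Keep the motion terms and repeat three times, using physiology alone, white matter and cerebrospinal fluid alone, and ICA alone. This comparison matters most, because under ketamine the first two can yield predominantly increases and ICA predominantly decreases. Even the increases may overlap very little.

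ICA also spends more degrees of freedom. Build surrogates by randomising the Fourier phases of every ICA and physiological regressor until its correlation with the original lies between −0.1 and 0.1, and put them into the tissue model. An ICA-like outcome points to nonspecific signal loss, whereas continued increases argue against regressor count as the explanation.

Answer 3. Within each pipeline, test atanh(r_drug) − atanh(r_baseline) across volunteers, controlling the false discovery rate. Tabulate increases, decreases and overlap, and cross-check with network dual regression, which tends to be steadier. Label shared changes robust and the remainder pipeline-dependent.

Measure how far the drug shifted physiology. If the disturbance is substantial or uncertain, present ICA first with the others alongside. This is a judgement, since ICA can strip neural signal and lighter cleaning may suit small disturbances. Word the conclusion as a change in BOLD connectivity under the stated clean-up.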